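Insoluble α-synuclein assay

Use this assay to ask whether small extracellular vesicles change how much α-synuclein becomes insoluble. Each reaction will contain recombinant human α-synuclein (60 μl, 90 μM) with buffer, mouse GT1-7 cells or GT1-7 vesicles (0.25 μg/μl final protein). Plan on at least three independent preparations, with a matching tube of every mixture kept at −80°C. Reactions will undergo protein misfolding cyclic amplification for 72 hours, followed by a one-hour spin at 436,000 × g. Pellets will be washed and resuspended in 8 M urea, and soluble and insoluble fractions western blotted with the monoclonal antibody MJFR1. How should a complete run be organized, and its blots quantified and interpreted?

Each reaction contains about 78 μg of recombinant α-synuclein and roughly 16 μg of cell or vesicle protein. Endogenous mouse α-synuclein would be a tiny fraction of the latter, and MJFR1 is human-specific, so it cannot plausibly inflate the signal. Membrane-bound monomer could pellet with vesicles, but washing reduces this, and the matched frozen tubes estimate what sediments without amplification.

For each independent preparation, all three mixtures should come from one precleared monomer batch and be split between amplification and −80°C storage, with sonicator positions rotated between runs. All six samples are then spun and washed together, retaining the supernatants. Pellets are fully dissolved in a fixed volume of urea without boiling. Equal proportions of each fraction are blotted alongside a recombinant dilution series, diluted into the linear range.

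Quantification should include monomeric and higher-molecular-weight signal. After correcting for dilution, the insoluble fraction is pellet divided by pellet plus supernatant, with total recovery checked against input. Each frozen value is subtracted from its amplified partner, and conditions are compared using preparations as replicates.

A larger increase with vesicles than with buffer shows that vesicles promote insolubility, while exceeding cells indicates greater activity per unit protein. Similarly high values everywhere may reflect a plateau and call for earlier sampling. Identifying the material as amyloid requires thioflavin T or electron microscopy.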